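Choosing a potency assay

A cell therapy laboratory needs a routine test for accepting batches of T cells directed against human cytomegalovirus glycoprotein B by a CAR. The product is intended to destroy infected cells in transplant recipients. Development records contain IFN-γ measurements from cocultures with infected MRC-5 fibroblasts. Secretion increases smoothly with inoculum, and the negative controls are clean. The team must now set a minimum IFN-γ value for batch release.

The target is an envelope protein, displayed by both the fibroblasts and the virions they release. Both sources grow with inoculum, so a batch might pass by responding to particles. Ordinary negative controls cannot reveal this, and washing does not stop new virions appearing. Direct activation by virions can occur, but its generality is uncertain. Before setting a threshold, establish what the assay measures.

The decisive test omits the fibroblasts. Expose 50,000 T cells to purified virions at zero and 0.5–8 infectious units per cell, and assay supernatant at 24 hours. Compare the product with irrelevant-CAR and non-transduced cells, using anti-CD3/CD28 as a positive control. A response unique to the product indicates virion recognition.

Then measure supernatant virus by qPCR at every inoculum, and compare cocultures with virion-only wells containing equal genome numbers. Similar secretion means that particles could explain the potency signal. Subtraction is unreliable because the stimuli need not be additive.

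Evidence about the cells must come separately. Select the assay day by staining unpermeabilised fibroblasts, since permeabilisation also reveals antigen that the CAR cannot reach. Using an established luciferase reporter virus, coculture for six hours and calculate:

Release ratio = supernatant luciferase with T cells ÷ supernatant luciferase from infected wells without T cells.

A ratio above that of non-transduced cells indicates recent lysis. Virus-free cells expressing glycoprotein B test whether cell-bound antigen suffices for activation.

Two further checks guide interpretation. Secreted factors can substantially reduce viral load without killing, so transfer cell-free coculture medium to other infected cells, with and without cytokine-neutralising antibodies. Infection may also suppress T cells, so express an unrelated antigen on the fibroblasts and test its matching CAR across inocula. Virion stimulation might conceal such suppression, although this is unproven.

If virions activate the product, an IFN-γ threshold certifies only responsiveness to antigen on cells, particles or both. A claim about infected cells should rest on surface staining together with specific lysis.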